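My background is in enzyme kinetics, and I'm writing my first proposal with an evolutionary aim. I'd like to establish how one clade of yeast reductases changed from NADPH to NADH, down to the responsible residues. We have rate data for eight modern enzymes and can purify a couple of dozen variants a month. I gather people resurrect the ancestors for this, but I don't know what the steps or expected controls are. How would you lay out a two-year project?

I would build the project around two resurrected ancestors, one on each side of the cofactor switch, and three aims: locate the switch, measure it, and identify the substitutions that cause it. Your purification capacity is ample for that.

In months 1 to 4, collect all usable homologs, including close outgroups and early-branching members of each lineage, align them with MAFFT, and infer the tree and ancestors with IQ-TREE. Map your eight enzymes onto it, and assay a few more wherever cofactor preference is unknown near the transition. Even a rough version of this tree would make valuable preliminary data.

In months 5 to 9, synthesize four to six ancestors spanning the transition, since it may not fall on the branch you expect. Measure kcat and Km with both cofactors at saturating substrate, and express preference as the ratio of their kcat/Km values. Report the absolute values too, because losing NADPH activity differs from gaining NADH activity.

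Reviewers will expect a control for reconstruction uncertainty. For each key ancestor, make an alternative carrying the second-best residue at every site where that residue's probability exceeds 0.2, and show that preference holds. Also check plausible alternative trees, measure melting temperatures, use independent preparations, and include modern enzymes and an empty-vector preparation, since host reductases can contribute background.

Spend months 10 to 18 on the substitutions along the critical branch. Use a structural model to prioritize those near the 2′-phosphate of NADPH, where loss of basic residues and gain of an acidic one often favor NADH. Introduce them into the older ancestor to test sufficiency, and revert them in the younger to test necessity. If pocket changes fall short, swap the remaining differences in groups to find more distant contributors. Before calling a substitution the historical cause, map its origins across the tree and check that its placement stabilizes as sequences are added. Sparse sampling can merge later, independent gains into one early change, which could still pass both mutagenesis tests and the alternative-ancestor control.

Reserve months 19 to 24 for combinations and writing. Five sites give 32 variants, about six weeks of purification, and reveal epistasis and the accessible orders of change. If an ancestor proves insoluble or inactive, fall back on neighboring nodes or a solubility fusion.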